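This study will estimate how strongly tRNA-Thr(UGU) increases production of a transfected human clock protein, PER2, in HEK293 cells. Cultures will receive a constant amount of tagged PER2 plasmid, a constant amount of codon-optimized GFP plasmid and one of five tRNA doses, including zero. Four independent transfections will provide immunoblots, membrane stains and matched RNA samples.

Each band in these data arises from plasmid delivery, expression and gel loading, and both transfected genes draw on the tRNA pool being altered. GFP is expected to increase under this treatment even though standard decoding assigns almost all its threonine codons elsewhere. A PER2/GFP ratio would therefore understate the response by GFP's own fold change.

The primary endpoint will be [PER2(d)/S(d)] / [PER2(0)/S(0)], where S is the total protein stain and d is dose. GFP will be a separate endpoint, calculated identically. Because evidence for its response is limited, its size will be measured here, and GFP will be eligible as a normalizer only if it is unchanged across doses.

Estimates will be averaged over transfections to reduce delivery noise, with plasmid uptake assayed if systematic differences are suspected. Additional series will omit PER2 to isolate the reporter's response, or substitute single unrelated tRNAs to assess specificity. Both transcripts will be quantified against an endogenous reference, and protein per mRNA will be reported as a secondary endpoint.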